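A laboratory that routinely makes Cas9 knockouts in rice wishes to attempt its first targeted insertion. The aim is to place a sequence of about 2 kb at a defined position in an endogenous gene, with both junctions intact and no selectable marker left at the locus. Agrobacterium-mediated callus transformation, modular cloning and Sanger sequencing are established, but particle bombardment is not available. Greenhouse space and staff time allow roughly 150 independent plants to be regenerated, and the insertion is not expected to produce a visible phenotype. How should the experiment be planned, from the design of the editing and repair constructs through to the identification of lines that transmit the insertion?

I would use homology-directed repair and screen callus before regenerating, because with a plain donor 150 unscreened plants could easily contain no precise insertion.

- Test three guides in protoplasts or callus, and choose an efficient one cutting within about 10 bp of the insertion point.
- Flank the insert with 0.8 to 1 kb arms matching the cultivar, and destroy the target site within the donor.
- Add a U6 promoter outside the right arm, reading back through the donor, and flank the whole module with guide sites to release it. This can raise targeting, but the better end may vary by locus, so if possible compare left-end forward and promoterless versions in callus.
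- Place ubiquitin-driven Cas9, the guide and hygromycin resistance on the same T-DNA, outside the donor. For further gains, consider staggered-cutting vCas9 with integration-defective piggyBac transposase fused to its C-terminus, which tethers a donor flanked by piggyBac terminal repeats.
- Generate several hundred to a thousand resistant calli, budgeting for around 1% targeting until a pilot shows better. Screen small pools by PCR at both junctions, with one primer outside each arm. Include wild-type DNA mixed with donor plasmid to reveal PCR artifacts.
- Subdivide and retest positive calli, then regenerate several plants from each, since chimerism is common.
- Sequence the whole insertion, both arms and the other allele, which will often carry an indel.
- Genotype about 24 to 48 T1 seedlings per line, keeping insertion carriers without T-DNA. Confirm that homozygotes lack the wild-type band, and check copy number.

If a pilot yields nothing, try the other U6 placement or a wheat dwarf virus replicon donor. The best-established fallback in rice is positive-negative selection followed by piggyBac excision of the marker, which leaves no footprint at a TTAA site but requires another round of culture.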